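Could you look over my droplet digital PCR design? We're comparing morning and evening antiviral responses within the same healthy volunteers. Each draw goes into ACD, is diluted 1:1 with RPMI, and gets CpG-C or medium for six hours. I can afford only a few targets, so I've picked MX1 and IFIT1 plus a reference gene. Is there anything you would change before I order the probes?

Pairing CpG-C with interferon genes is standard in PBMCs, but in six-hour ACD blood this oligonucleotide may induce mainly IL-1/NF-κB genes, leaving both your targets flat. Switch to a small molecule, R837 or R848, which should induce interferon there. If you need TLR9-driven interferon, use PBMCs. Add IL1B and score it separately against each draw's medium well. Reports from other labs are mixed, so first titrate CpG-C in matched blood and PBMCs, with R848 and IFN-α as positive controls. Keep your original design only if CpG-C raises the interferon genes in blood.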